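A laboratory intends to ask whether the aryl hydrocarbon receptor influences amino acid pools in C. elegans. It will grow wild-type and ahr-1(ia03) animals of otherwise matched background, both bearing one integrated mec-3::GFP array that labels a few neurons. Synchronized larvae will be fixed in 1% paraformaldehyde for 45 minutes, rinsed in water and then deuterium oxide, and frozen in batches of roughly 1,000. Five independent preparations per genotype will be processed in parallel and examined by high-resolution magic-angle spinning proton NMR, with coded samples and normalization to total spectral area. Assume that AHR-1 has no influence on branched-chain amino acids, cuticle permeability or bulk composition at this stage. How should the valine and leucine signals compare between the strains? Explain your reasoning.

Magic-angle spinning proton NMR gives sharp signals from small, mobile molecules in intact samples. The methyl resonances of valine and leucine, at roughly 0.95–1.05 ppm, therefore mainly reflect the free amino acids retained in the larvae. After normalization, each is expressed as a share of the total spectrum. A strain difference would require a change in the original pools, in how much survives preparation, or in the total signal used as the denominator.

The GFP array deserves a moment's thought, since making a foreign protein uses amino acids and an insertion can affect nearby genes. Here, however, both strains carry the same integrated array on a matched background, so any such effect is shared. To create a difference, it would have to interact specifically with loss of ahr-1. Expression is confined to a few neurons among hundreds of cells, so even a change in reporter output would have a negligible cost for whole-animal amino acid pools. The array gives no reason to expect the strains to diverge.

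The other routes are also closed. By assumption, AHR-1 does not affect branched-chain amino acids, so the starting pools are alike. Fixation and rinsing may remove some soluble metabolites, but with equal cuticle permeability and parallel processing, the proportional losses should match. Unchanged bulk composition keeps the total spectral area comparable, and normalization compensates for modest differences in the number of larvae per batch. Synchronization limits differences due to developmental stage.

The normalized valine and leucine signals should therefore be essentially the same in wild-type and ahr-1(ia03) animals. Mutant-to-wild-type ratios should be close to 1, with the five preparations of each genotype overlapping within ordinary biological and measurement variation.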